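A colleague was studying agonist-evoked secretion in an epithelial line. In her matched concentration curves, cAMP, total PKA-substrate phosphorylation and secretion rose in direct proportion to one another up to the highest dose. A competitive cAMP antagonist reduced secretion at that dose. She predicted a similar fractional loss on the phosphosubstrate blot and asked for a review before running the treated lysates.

Her prediction is reasonable. Secretion would be a poor guide to the blot if it depended on a small PKA pool that saturated early, because bulk phosphorylation could then fall while secretion held steady. Here secretion stays proportional to both cAMP and phosphorylation through the dose she used, so it has no extra reserve to hide inhibition. She should run the blot as planned, subtract basal signal, and expect the evoked phosphorylation to fall by roughly the same fraction as the evoked secretion.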